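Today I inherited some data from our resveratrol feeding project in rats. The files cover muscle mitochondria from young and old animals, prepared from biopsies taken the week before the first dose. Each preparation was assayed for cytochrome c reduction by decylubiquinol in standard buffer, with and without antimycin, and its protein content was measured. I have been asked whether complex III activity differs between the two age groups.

I will subtract each preparation's antimycin rate from its total rate, as usual. That difference can mislead when a redox-active compound is in the cuvette, where it may raise the insensitive rate under an unchanged total and imitate inhibition. Resveratrol can do this, but these biopsies were taken before any animal received it, and the assays used standard buffer. There is no resveratrol here to interfere. I will divide each sensitive rate by the protein added and report the difference between ages with a confidence interval, counting each rat once.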